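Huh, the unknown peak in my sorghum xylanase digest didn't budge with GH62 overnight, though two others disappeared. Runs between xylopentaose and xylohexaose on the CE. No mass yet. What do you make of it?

My best bet is xylotetraose with single arabinoses on neighbouring xyloses. It can run there, and crowding can block GH62, though not every GH62, so check with GH51. The two vanished peaks show your enzyme worked.

Next come two arabinoses on the same xylose, or arabinose capped with xylose, especially in leaf, then a glucuronic acid branch, whose charge makes CE size estimates misleading. Ferulate or acetyl groups could also block it if the sample never saw alkali.

Treat separate unlabelled aliquots overnight with GH51, GH43 AXH-d3 plus GH62, and GH115 glucuronidase, beside an untreated control. Xylotetraose with only the first suggests neighbouring arabinoses. A shift with the second indicates double substitution, and with the third, glucuronic acid, though crowding can block GH115 too. For esters, try 0.1 M NaOH for an hour, neutralise and repeat the GH62.

To confirm positions, or if nothing moves it, get MS/MS and linkage analysis, looking for 2-linked arabinose. Mass alone won't distinguish arabinose from xylose.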